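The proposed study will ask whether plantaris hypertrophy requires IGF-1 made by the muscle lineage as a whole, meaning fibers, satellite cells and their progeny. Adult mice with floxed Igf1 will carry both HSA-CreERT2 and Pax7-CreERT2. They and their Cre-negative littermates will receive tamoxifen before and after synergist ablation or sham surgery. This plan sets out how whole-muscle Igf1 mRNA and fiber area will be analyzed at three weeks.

Whole-muscle RNA pools transcripts from original myonuclei, newly added nuclei and cells outside fibers. This matters when HSA-CreERT2 is used to isolate the role of existing fibers. In overloaded plantaris, continued tamoxifen lowers floxed myomaker mRNA while preoperative dosing does not, probably through deletion in satellite-derived nuclei. Labs differ on that finding, so fiber-only studies should check their own line. Our design deliberately targets both populations, and deletion in incoming nuclei serves its aim whether it occurs before or after fusion.

We will therefore retain maintenance dosing. Recombination will be verified by PCR in isolated fibers and sorted satellite cells. Igf1 mRNA will be measured with an assay within the floxed region and normalized to reference genes that are stable under overload. Some residual signal is expected from nonmuscle cells.

Each mouse will contribute one mean fiber area, measured blind. We will fit genotype, surgery and their interaction, reporting the interaction with its confidence interval. Given efficient deletion, a smaller overload response will be attributed to loss of IGF-1 from the muscle lineage as a whole.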